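A geneticist would naturally assume that pooling all of a tissue's open DNA gives the best chance of finding protein binding sites disrupted by variants. In fact, proteins that work in just one cell type get missed, because irrelevant regions bury their signal. Testing each cell type's regions separately recovers them. Finding nothing overall leaves room for strong effects within the pool.

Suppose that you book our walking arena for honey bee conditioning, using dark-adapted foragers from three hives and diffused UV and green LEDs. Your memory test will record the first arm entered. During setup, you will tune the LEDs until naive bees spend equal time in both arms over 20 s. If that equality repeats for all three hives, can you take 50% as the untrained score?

Arm time also pools separate things, and repeating a pooled measurement only repeats whatever it hides. Here the trial total stands for the whole tissue, and initial choice for the overlooked cell type. The masking goes beyond dilution, since fewer entries into UV are probably offset by longer visits. Assuming 50% would exaggerate learning to approach green and understate learning to approach UV.

You therefore cannot use that baseline. A time match leaves UV so dim that only about one naive bee in three enters it first. We recommend calibrating on first entries at your final trial length, across several intensity ratios, and verifying the fitted 50% point with new animals. Also export arm occupancy for each second, where curves that part and then cross reveal opposing biases. If you keep the time match, use the measured first choices of controls as your baseline, and give them the same light exposure as your trained bees.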